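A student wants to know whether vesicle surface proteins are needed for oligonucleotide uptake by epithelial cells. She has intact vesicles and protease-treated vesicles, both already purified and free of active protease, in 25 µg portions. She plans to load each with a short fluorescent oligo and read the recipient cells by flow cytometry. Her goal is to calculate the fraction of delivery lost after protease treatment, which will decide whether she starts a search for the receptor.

**1. What would most people try first, and why could it mislead?**

Most would ultracentrifuge the loaded vesicles to clear unbound oligo, then compare the two groups directly. With tens of micrograms, however, that one step can wipe out nearly all vesicle-associated signal. Both groups might read as background, or unequal recovery might imitate a protease effect. Unless recovery has been demonstrated, she should omit the spin and account for unbound oligo with a control.

**2. How should she run the experiment?**

She combines each portion with 1 nmol of oligo in 20 µL of DMEM. One cycle consists of freezing in liquid nitrogen, 10 minutes at −80 °C, thawing at 25 °C, and 10 minutes of shaking at 700 rpm. After three cycles, she puts the unwashed mixture on roughly 100,000 cells in a total of 250 µL of medium with vesicle-depleted serum.

The essential reference wells receive the same buffer and all 1 nmol of oligo, without vesicles, so every one of these conditions contains 4 µM. She includes untreated and lipofected cells, incubates for 4 hours, washes the cells, and records fluorescence and percent positive.

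**3. How does she calculate and interpret the answer?**

If I, P and F are the fluorescence values for intact vesicles, protease-treated vesicles and free oligo, the fraction lost is 1 − (P − F)/(I − F). When I barely exceeds F, that ratio is unstable, and she should titrate the vesicle dose first. If free oligo enters readily, she needs a larger, purified prep with verified recovery.

She should also check that both groups load similarly by capturing parallel preps on 4 µm aldehyde/sulfate latex beads, washing at low speed, and confirming that oligo alone leaves them dark. Because the evidence on spin losses is slim, she can compare beads before and after pelleting too, remembering that bead positivity is not proportional to recovery. None of these readings proves cytosolic delivery.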